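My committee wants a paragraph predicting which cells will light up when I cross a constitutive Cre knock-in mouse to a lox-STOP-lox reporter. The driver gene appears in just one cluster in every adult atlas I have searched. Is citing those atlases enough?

No, because a cell also lights up if any ancestor recombined. Tnfrsf17 (BCMA) is exclusive to antibody-secreting cells in adult mice, but has a short burst in 4- to 8-cell embryos, and its constitutive Cre gives body-wide fluorescence. Neither atlases nor direct reporters reveal such bursts in adults.

Inspect your gene at every stage individually, from oocyte through cleavage, blastocyst, implantation and early post-implantation. If it appears, predict possible widespread or mosaic labeling. Transcripts alone do not prove recombination, so verify with your first litter, including Cre-negative reporter siblings.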